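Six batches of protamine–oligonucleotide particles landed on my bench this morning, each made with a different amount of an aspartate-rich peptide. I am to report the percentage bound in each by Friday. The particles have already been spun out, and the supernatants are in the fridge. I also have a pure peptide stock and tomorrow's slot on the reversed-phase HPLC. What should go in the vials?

A quick calibration in water could make my loadings too low. Without protamine, acidic peptide can linger in the system until the next injection, even with a stronger gradient, so the standards give too little signal. I'll add 75 µg/mL protamine to standards and separated supernatants alike, check that they stay clear, and calibrate on pre-spike concentrations. That level has support from only one peptide, so I'll run my highest standard spiked and unspiked, each followed by a protamine-only blank. If peptide still trails the spiked one, I'll raise the spike.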